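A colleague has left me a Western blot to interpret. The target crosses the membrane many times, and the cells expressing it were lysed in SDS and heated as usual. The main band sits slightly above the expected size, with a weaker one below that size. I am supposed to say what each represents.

I can't name either yet. Hot SDS, even at 65°C, can turn most of such a protein into a sharp aggregate only about 25% above the monomer, where it resembles a glycoform. The real glycosylated monomer may be the low band. I'll extract membranes from the same cells overnight at 4°C in 1% dodecyl maltoside, clear the extract, and denature it overnight in reducing SDS buffer at room temperature. Then I'll run both preparations together. If harsh handling builds the upper band while draining the lower, I'll suspect aggregation. If nothing changes, it may be a real modification.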